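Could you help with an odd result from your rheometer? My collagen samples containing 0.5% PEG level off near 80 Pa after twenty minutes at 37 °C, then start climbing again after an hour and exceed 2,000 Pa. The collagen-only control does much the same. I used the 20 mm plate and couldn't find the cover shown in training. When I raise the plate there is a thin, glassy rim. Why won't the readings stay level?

Your sample is almost certainly drying at the edge. The glassy rim is dried collagen and salts, and because the outer edge contributes most of the torque, even a thin crust can swamp a soft gel. The control does the same, so PEG isn't the cause. The 80 Pa plateau is probably close to the true modulus, but discard the later rise.

The missing cover is probably the solvent trap, so ask the facility staff for it and fill its well with water. Otherwise, run a little low-viscosity mineral oil around the exposed edge immediately after setting the gap. A homemade cover lined with wet tissue also helps, provided it doesn't touch the plate or shaft.

Load cold solution onto a cool plate, seal the edge, and only then heat to 37 °C. A 20 mm plate needs about 160 µL at a 0.5 mm gap, or 315 µL at 1 mm. Around 1% strain and 1 Hz is a reasonable starting point.

To confirm, run a sealed collagen control for two hours. It should hold its plateau and leave no rim. Record normal force too, since drying often pulls on the plate as the modulus rises. If it still climbs, look for a break in the oil ring and use the oil and trap together.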